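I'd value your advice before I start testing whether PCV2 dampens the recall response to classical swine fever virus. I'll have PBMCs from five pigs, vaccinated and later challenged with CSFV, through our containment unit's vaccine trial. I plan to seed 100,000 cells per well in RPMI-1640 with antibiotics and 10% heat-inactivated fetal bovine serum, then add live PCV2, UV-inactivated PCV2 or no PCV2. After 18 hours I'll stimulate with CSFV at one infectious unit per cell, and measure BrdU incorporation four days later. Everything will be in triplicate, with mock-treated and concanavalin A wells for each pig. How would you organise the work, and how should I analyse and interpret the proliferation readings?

I'll follow the signal from the added virus, through antigen presentation, to BrdU in dividing lymphocytes. First, CSFV meets bovine serum, which can contain BVDV or cross-reacting antibodies. These would have to remove most of the antigenic stimulus, or stimulate strongly themselves, to spoil the comparison. That seems unlikely with screened serum, particularly as neutralised virus can still be presented. I'd use one lot free of pestivirus and its antibodies throughout.

Next, whose DNA takes up the label? Many pigs have met PCV2, so it could provoke its own recall response and mask suppression. Conversely, dead cells incorporate nothing. PCV2-only wells and parallel viability counts would reveal either effect.

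Finally, labelled lymphocytes can leave with the medium, so for a plate ELISA I'd centrifuge before removing it, then dry and fix consistently.

I think the design will answer the question. I'd cross all three PCV2 treatments with mock, CSFV and concanavalin A on each pig's plate, using matched uninfected culture preparations as mocks, verifying UV inactivation and keeping the BrdU pulse constant. I'd average triplicates, subtract the corresponding wells without CSFV, and compare treatments within each of the five pigs, reporting individual differences and confidence intervals. A smaller CSFV response with preserved viability indicates dampened recall. Suppression by live PCV2 alone suggests a need for replication, whereas suppression by both preparations points to virion components. A parallel fall with concanavalin A indicates general suppression, provided those cultures have not already peaked and exhausted their medium.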